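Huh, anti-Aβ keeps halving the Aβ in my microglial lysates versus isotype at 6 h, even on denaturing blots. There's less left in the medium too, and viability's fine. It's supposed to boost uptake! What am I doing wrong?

Probably nothing. Less Aβ in both medium and cells is what you'd expect if the antibody boosts uptake and the cells then degrade it. A six-hour lysate only shows what hasn't been digested yet, and Fcγ receptor engagement can speed digestion.

To check, feed for 15 to 30 minutes, wash, and lyse at 0, 1, 3 and 6 hours, with and without 100 nM bafilomycin from an hour beforehand. Treat isotype wells too, since bafilomycin also blocks basal digestion. Expect possibly more Aβ initially with antibody, then a faster decline that bafilomycin slows. If Fcγ receptors drive it, anti-CD16/CD32 (for mouse cells) should restore your six-hour signal, perhaps above isotype.

Include cell-free wells and blot the lysate pellet too, since immune complexes can stick to plastic or get spun out. If that's where it went, lyse directly in SDS buffer without clearing. If recovery is fine, Aβ declines faster with antibody and bafilomycin restores the signal, you have evidence of enhanced clearance.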